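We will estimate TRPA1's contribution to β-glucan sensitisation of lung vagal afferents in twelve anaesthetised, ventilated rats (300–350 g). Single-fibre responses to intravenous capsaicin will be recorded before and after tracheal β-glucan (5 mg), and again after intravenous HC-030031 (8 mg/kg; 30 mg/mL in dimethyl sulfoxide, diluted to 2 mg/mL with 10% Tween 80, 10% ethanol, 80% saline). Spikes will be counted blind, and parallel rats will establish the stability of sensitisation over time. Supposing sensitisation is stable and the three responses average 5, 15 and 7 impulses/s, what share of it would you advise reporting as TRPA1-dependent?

I start with what the nerve ending experiences. After β-glucan it sits in irritated tissue, and its capsaicin response rises by 10 impulses/s. Could that state simply fade while it waits for the antagonist? The parallel rats show stable sensitisation, so I can set that aside.

Next it meets 4 mL/kg of injectate, carrying roughly 0.3 g/kg each of ethanol and dimethyl sulfoxide and 0.4 g/kg of Tween 80. Could these quieten it? There is a brief concentrated pass through the lung, but within minutes the two solvents spread through body water, leaving roughly 10 mM ethanol and 6 mM dimethyl sulfoxide. Both are far below the levels that block conduction, and ethanol tends, if anything, to potentiate TRPV1. Tween and the fluid load may transiently disturb blood pressure and capsaicin delivery, so I would inject slowly and let pressure and baseline firing settle. To account for the result, the vehicle would have to more than halve the response, which seems unlikely. Giving it to the parallel rats would measure any smaller contribution.

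I also wonder whether the drug blocks the capsaicin response itself. However, capsaicin acts through TRPV1, which HC-030031 largely spares, so the fall most plausibly reflects loss of sensitisation.

I would report about 80% of the sensitisation as TRPA1-dependent, calculated as (15 − 7)/(15 − 5), and describe it as the share reversed by HC-030031 at this dose. The remaining 20% could reflect other pathways or incomplete blockade.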